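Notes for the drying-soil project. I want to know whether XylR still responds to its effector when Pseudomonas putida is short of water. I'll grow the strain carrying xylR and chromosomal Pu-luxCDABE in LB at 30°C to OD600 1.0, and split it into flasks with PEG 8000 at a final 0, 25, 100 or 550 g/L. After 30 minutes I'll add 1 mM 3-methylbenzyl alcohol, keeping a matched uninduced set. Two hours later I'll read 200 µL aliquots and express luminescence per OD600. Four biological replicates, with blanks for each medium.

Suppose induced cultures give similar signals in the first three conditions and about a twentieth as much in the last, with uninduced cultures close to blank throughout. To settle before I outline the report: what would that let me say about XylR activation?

Let's follow the signal from effector to photon. The alcohol must reach XylR, and concentrated PEG could hold some in solution, though 1 mM gives us some margin. Active XylR then drives Pu, and the transcript must become Lux enzymes. At 550 g/L, roughly minus 3 to 4 MPa, growth and protein synthesis probably slow severely, so we could lose most of our signal with XylR fully active.

Next, those enzymes need reduced flavin, ATP, NADPH and oxygen. Stressed cells in a viscous, poorly aerated syrup may run short, both in the flask and in the well. Together, these losses could easily reach twentyfold. Dividing by OD600 won't restore them, since inactive cells still scatter light, and our uninduced cultures can't reveal them because they are already near blank.

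So we could say that XylR responds up to 100 g/L, a mild stress, and that reporter output collapses at 550 g/L. We couldn't say that XylR activation is impaired there. We should run an XylR-independent inducible lux control through the same media and timing. If it drops similarly, the loss is general. If it holds up, we have evidence for an effect on the XylR/Pu system, which we can check by measuring lux mRNA.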